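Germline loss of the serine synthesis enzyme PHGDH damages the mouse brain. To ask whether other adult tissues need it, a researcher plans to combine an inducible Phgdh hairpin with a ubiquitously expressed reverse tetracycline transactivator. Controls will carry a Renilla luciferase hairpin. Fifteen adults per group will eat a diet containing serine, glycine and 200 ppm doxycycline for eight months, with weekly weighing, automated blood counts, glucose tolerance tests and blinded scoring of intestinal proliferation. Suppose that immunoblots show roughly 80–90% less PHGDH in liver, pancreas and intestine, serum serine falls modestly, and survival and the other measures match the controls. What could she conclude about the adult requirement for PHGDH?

The immunoblots show that the hairpin worked in the three tissues sampled, and the fall in serum serine is consistent with reduced synthesis. The Renilla group shares the doxycycline, transactivator and hairpin expression, so the comparison isolates PHGDH depletion. Eight months also spans many rounds of intestinal and blood cell renewal, allowing ample time for a substantial defect to emerge.

Might the hairpin also have switched on in the brain? Doxycycline reaches the brain relatively poorly, so strong knockdown there is unlikely at this modest dose. More decisively, brain knockdown would confuse the interpretation only if there were a defect, such as weight loss, that could be wrongly assigned to another organ. These mice match their controls on the health measures, and any depletion in the brain would not alter the finding that they tolerate depletion elsewhere.

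The scope of the conclusion follows from the design. Roughly 10–20% of the protein remains, and the food supplies serine and glycine, so the experiment tests a large reduction under ordinary nutrition.

She can conclude that adult mice fed serine and glycine tolerate prolonged loss of roughly 80–90% of PHGDH in liver, pancreas and intestine, with no detectable effect on survival, weight, blood counts, glucose tolerance or intestinal proliferation. Normal PHGDH levels in those tissues are unnecessary for these functions on this diet.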